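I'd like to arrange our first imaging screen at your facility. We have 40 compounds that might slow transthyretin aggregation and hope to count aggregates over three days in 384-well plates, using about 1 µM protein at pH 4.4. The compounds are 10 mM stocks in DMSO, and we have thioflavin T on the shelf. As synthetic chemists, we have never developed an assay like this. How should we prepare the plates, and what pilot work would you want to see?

I'd run the screen without dye and add ThT to separate plates at 24, 48 and 72 hours, since dye present throughout could alter aggregation or compete with your compounds.

First, we'd want a pilot showing countable aggregates. Try 1 and 3.6 µM tetramer at 37°C, as wild-type protein can be slow. Include DMSO alone, 10 µM tafamidis or diflunisal as an inhibitor control, and protein-free blanks. Repeat on two days, aiming for a Z-prime above 0.5. If you want movies, also check whether 1 to 2 µM ThT throughout matches late staining.

Use black, glass-bottomed plates with 50 µL per well. Preincubate freshly spun protein with compound for 30 minutes in weak neutral buffer, then add an equal volume of 200 mM acetate containing 100 mM KCl, checking that the mixture reaches pH 4.4. Screen at 10 µM compound and 0.1% DMSO, in scattered triplicates. Seal well and fill the outer wells with buffer. Stain with 10 µM ThT for 20 minutes and image four to nine fields at fixed settings.

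Include each compound without protein to catch precipitation or fluorescence, and with preformed aggregates to catch quenching or dye displacement. Confirm hits by dose response and measuring soluble protein. If counting proves unreliable, turbidity at 400 nm with 3.6 µM tetramer is a well-established fallback.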